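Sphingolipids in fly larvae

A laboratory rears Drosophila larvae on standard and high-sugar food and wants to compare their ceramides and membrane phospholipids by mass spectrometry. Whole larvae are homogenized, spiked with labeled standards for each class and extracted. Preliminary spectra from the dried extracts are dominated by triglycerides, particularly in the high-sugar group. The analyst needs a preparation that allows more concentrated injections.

Such spectra arise because a total lipid extraction collects the fat body's stores along with the membranes. Hexane can draw this fat away from a methanol layer, but the familiar 95% methanol also surrenders much of the ceramide. Relative to anhydrous methanol, ceramide signal falls by more than half at 5% water and by about a quarter at 2%, with no evident dependence on chain length. Good phospholipid recovery gives no warning of this loss.

Use 2% water by volume, accurately measured, since this already excludes most triglyceride. Combine dried extract from about 3 mg of tissue with 1 mL of this methanol and 2 mL of hexane. Vortex three times for 30 seconds and centrifuge for five minutes. Dry the bottom layer under nitrogen at 30°C, then redissolve it at a higher concentration than the crude extract allowed.

These proportions are not established for larvae. Test a pool in triplicate at 0%, 2% and 5% water, measure both layers, and adopt the driest mixture that removes sufficient fat.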